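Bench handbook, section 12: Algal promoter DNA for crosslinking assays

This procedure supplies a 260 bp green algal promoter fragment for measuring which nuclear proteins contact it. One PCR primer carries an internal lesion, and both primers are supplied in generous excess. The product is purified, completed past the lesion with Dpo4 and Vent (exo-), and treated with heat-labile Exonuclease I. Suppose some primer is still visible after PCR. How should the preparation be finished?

1. Run a silica column immediately after bypass to remove the polymerases and dNTPs. With leftover primers present, adding exonuclease directly can produce primer dimers at 37 °C, a finding from routine practice rather than controlled testing.
2. Return the DNA to an exonuclease-compatible buffer with magnesium, which the enzyme needs.
3. Only now add Exonuclease I, at 0.5 µl per 100 µl, for 4 min at 37 °C. It digests only single strands, so duplex dimers must be prevented beforehand.
4. Hold on ice while the block reaches 80 °C, inactivate for 1 min, and column-purify the fragment for crosslinking.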